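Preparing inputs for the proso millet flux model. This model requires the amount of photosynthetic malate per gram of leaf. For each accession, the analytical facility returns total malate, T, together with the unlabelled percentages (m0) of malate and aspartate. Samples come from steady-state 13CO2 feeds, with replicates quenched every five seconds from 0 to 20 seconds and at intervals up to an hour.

Most people first multiply T by the final labelled fraction. That gives an upper limit, since non-photosynthetic malate can gradually label too.

1. Select individual samples from 0–20 seconds, to minimise that slow contribution.
2. Regress malate m0 on aspartate m0, because aspartate tracks photosynthetic labelling.
3. Enter T × (100 − a)/100, because the intercept, a, estimates the percentage outside the cycle.
4. Record the plateau-based amount alongside it for every accession. Labs disagree on the size of the excess, so check whether yours is substantial or slight.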